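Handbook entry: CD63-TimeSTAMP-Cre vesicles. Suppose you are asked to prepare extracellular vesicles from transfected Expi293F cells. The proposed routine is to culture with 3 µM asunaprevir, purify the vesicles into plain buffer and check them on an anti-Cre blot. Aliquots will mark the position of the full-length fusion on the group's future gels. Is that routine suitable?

1. Confirm what the batch is for. Vesicles made with asunaprevir stay almost entirely uncleaved after washing, which spoils preparations meant to supply free Cre. A full-length marker needs intact fusion, so the routine suits this job.
2. Keep 3 µM asunaprevir in the culture from transfection, because it stops the linker from cutting itself.
3. Harvest at about 48 hours and purify into plain buffer as usual, since the Cre will remain attached.
4. Blot a sample to locate the fusion band, then aliquot the rest as your marker.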